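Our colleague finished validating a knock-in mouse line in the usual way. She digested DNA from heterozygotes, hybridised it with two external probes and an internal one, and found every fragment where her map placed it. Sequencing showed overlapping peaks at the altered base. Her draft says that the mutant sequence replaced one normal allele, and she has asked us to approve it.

The draft claims more than these checks establish. A tandem duplication extending past her restriction sites could retain normal sequence on the targeted chromosome, hidden behind the identical band and base from the untargeted one. She should cross carriers to a null lacking the probed region and blot offspring that inherit both engineered alleles. If the normal band vanishes, replacement is supported. If it persists, she should sequence the genome to map the extra copy. For now, she can say that the mutation is present and the fragments fit correct targeting.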